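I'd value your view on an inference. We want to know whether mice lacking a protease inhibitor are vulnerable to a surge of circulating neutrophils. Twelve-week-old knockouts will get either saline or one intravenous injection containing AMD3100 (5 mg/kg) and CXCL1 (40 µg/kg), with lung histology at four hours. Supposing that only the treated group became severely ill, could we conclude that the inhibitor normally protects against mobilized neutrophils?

Your challenge has two components acting at once, and your inference assumes that a normal animal would shrug it off. But individually harmless drugs can be dangerous jointly, and that harm is easily blamed on whatever else is unusual about the subject.

You could therefore credit the missing gene with an effect of the injection. Delivered together, these doses can rapidly kill wild-type mice too. The mechanism is unknown, so you couldn't even assume that neutrophils were responsible. The evidence is slight and labs disagree, so test your conditions first.

Give AMD3100 and then CXCL1 20 minutes later, which has been tolerated and gives a roughly additive, 10- to 14-fold rise. Pilot this in a few wild-type littermates, watching continuously with humane endpoints in place. If they stay well, compare both genotypes on that schedule, with matched vehicle injections and absolute neutrophil counts.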